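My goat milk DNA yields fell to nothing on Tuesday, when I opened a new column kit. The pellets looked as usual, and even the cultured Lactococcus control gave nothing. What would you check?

Check that ethanol was added to the new wash buffer concentrates, because without it the DNA washes off the column. If in doubt, make up an unopened bottle with 96 to 100% ethanol as labelled.

Next, check whether the binding step needs alcohol, whether the lysis or binding buffer has precipitated (warm it to 37°C), and whether the enzymes were reconstituted correctly.

Test on Lactococcus before risking more milk. If it still fails, put previously purified DNA through binding, washing and elution. Good recovery points to lysis, while none implicates the buffers or columns. Swap in old or borrowed components one at a time, and request a replacement if the lot is faulty. Freeze any waiting pellets meanwhile.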